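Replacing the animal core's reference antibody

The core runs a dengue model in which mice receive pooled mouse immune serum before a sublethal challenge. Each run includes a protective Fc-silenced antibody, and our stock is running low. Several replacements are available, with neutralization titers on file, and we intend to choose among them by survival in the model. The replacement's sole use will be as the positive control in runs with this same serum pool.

Screening against mouse serum can mislead when antibodies are being chosen for patients. Mice and people make different enhancing antibodies, so a candidate can fail against mouse serum yet protect against human serum. Such decisions need human sera. Here, however, the antibody will only ever face the pool used to select it. The usual survival comparison answers the question directly.

1. Use the current serum pool at its established dose. Doses do not transfer between sera, and the control must work under routine conditions.
2. Randomly assign mice to each replacement, the outgoing reference, or a nonbinding Fc-silenced antibody. The outgoing reference shows that rescue was possible, while the nonbinding antibody shows what happens without specific treatment.
3. Add a group given nonimmune mouse serum. This confirms that the challenge is sublethal without enhancement.
4. Give serum one day before challenge and antibody one day after, at the core's standard dose. Keeping the normal schedule makes the result applicable to later runs.
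5. Score animals blind to treatment and apply the approved humane endpoints. Knowing the groups can bias judgments about when to remove an animal.
6. Check the controls before comparing replacements. The reference and nonimmune groups should survive, and the nonbinding group should reach endpoints. Otherwise, resolve the fault and repeat, because the run cannot be interpreted.
7. Reject replacements that protect incompletely, whatever their neutralization titers. Neutralization is an unreliable guide across epitopes, and an antibody that might work against human serum is still a poor control if it fails against this pool.
8. Choose a fully protective antibody with a dependable supply, and run it beside the old reference once more. Small groups can give a flattering result by chance.
9. Record the serum lot with the decision. The qualification applies to that pool and should be checked when the pool is replaced.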